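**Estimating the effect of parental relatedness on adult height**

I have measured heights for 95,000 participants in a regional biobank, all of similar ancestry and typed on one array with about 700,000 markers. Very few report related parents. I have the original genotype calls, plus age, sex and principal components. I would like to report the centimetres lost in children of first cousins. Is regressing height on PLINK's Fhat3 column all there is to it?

**Best answer:** That will probably give too small a loss. Use F_ROH, the share of the genome in long runs of homozygosity.

Depression seems to arise mainly from rare recessive alleles, which are homozygous inside these runs even when untyped. Fhat3 also responds to chance homozygosity at common markers. This measurement error multiplies its slope by about var(F_ROH)/var(Fhat3), so twice the variance means half the effect. Outbred biobanks fare worst, however large they are.

Keep autosomal SNPs with minor allele frequency of at least 5%, and drop SNPs and people with over 3% missingness. Without imputing or pruning, run:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Divide each person's total kilobases by 3,000,000. Regress height on this, age, sex and at least ten principal components, then multiply the slope and its confidence limits by 0.0625. The interval may be wide, and social confounding may modestly inflate the estimate.

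Not every group finds F_ROH superior, so fit it alongside Fhat3 and see which retains the association.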